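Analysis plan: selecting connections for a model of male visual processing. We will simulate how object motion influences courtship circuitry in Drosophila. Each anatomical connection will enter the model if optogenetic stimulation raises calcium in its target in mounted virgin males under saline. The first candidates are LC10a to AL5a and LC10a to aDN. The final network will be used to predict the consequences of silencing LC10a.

The inclusion rule needs a second stage. LC10a drives AL5a strongly in saline, while inhibition hides its effect on aDN. A single screen would delete a functional pathway and build that omission into the silencing predictions.

Silent excitatory candidates will be retested after 15 minutes in 150 µM picrotoxin and 50 µM CGP54626, with both maintained during imaging. We will also use 300 µM picrotoxin in the mixture, which enlarges the aDN response. Connections that use GABA-A receptors, GABA-B receptors or glutamate-gated chloride channels are ineligible.

The primary measure will be ΔF/F in the same contact-site dendrites before and after treatment, with axons scored separately. Because picrotoxin can produce spontaneous events, a positive must follow stimulus timing and be absent from both vehicle controls and treated flies reared without retinal.

Candidates still silent at the higher dose will remain unresolved, with stimulation checked in a known target. Drug-dependent pathways will be marked as revealed by disinhibition, without being classed as monosynaptic, and we will run the predictions with them both active and suppressed.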